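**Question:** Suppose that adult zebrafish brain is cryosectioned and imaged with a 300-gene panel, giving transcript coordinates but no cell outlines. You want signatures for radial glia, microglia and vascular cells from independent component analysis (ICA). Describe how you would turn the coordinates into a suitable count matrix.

**Model answer:** We must define the units across which covariation will be measured. Making units smaller makes them purer but emptier, and with too few counts, variables that belong together probably cease to look related.

Here the units are spatial bins, and the danger is that a cell type's signature dissolves into separate genes. In mouse brain with comparable panels, cell-sized bins can yield single-gene components, while 40 µm bins retain multigene signatures even for scattered cells. Zebrafish cells differ in size and packing, so the same failure is only a suspicion and the limit must be measured.

I would build square grids at 10, 20, 30, 40, 60 and 90 µm, normalize with sctransform, and extract about 100 components from each. Genes with standardized loadings of |z| ≥ 3 count as contributors. I would then choose a width that resolves the anatomy needed while staying safely above the size at which one-contributor components proliferate.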